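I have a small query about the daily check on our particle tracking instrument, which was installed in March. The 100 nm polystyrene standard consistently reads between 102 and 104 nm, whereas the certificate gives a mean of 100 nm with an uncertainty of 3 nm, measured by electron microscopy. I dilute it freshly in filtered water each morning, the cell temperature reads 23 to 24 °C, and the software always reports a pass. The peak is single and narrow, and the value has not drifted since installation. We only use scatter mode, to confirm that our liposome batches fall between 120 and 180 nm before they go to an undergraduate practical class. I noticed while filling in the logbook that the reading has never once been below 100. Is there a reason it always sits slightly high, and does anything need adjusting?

Nothing needs adjusting. A steady 102 to 104 nm with a single narrow peak is a healthy result for that standard.

It sits slightly high mainly because the two methods measure different things. Electron microscopy measures dry particles, whereas tracking calculates a hydrodynamic diameter from how fast they diffuse. That includes the drag from the ions and water around each bead, which typically adds a few nanometers, particularly in pure water. The certificate's own 3 nm uncertainty also means your lot could truly average a little above 100. Both effects are the same every morning, so your readings scatter around 103, and you wouldn't expect one below 100.

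The offset is too small to matter for your 120 to 180 nm liposome check, so don't apply a correction. If the certificate also lists a hydrodynamic diameter, note that in the logbook as the fairer comparison. I would only investigate if the check failed, the peak broadened or the value moved several nanometers and stayed there, starting with a clean cell and fresh beads.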